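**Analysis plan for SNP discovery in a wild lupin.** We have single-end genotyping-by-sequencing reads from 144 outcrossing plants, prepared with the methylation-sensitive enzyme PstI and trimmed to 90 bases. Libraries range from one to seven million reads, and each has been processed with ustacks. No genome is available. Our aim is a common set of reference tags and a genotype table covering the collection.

We will merge samples through a second ustacks run, because the customary cstacks step can drop most shared tags without warning, particularly in deep libraries.

1. We will write all per-plant consensus sequences to one FASTQ file, with constant high qualities and unique names identifying the plant.
2. We will cluster this file with ustacks using `-m 1 -M 2 -N 4`. A depth of one is essential because every record is already a locus.
3. Clusters containing at least 72 distinct plants will be retained.
4. Following an all-against-all blastn search, each group with at least 98% identity will be reduced to one tag. Otherwise, reads from two alleles could align separately and conceal heterozygotes.
5. Trimmed reads will be aligned with Bowtie 2 and genotyped with GATK, requiring eight reads per call.

Support for this approach is limited to a few plant datasets and older software. We will therefore also run cstacks at comparable settings, compare yields, and confirm that our reference contains nearly all its shared tags.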